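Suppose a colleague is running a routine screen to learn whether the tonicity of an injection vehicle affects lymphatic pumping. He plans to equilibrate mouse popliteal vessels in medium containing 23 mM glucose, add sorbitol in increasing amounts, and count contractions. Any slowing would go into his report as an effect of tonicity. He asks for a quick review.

Both sugars need changing. These vessels contract more slowly in 23 mM glucose than in 5 mM, so his baseline is already suppressed. Sorbitol slows rat diaphragm lymphatics even when osmolarity stays constant, which makes it suspect here.

He should equilibrate in 5 mM glucose and compare vessels with and without mannitol at equal osmolarity over time, changing dose or osmolyte if they separate early. He should then run the screen by varying mannitol alone, within the period when those rates agree.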